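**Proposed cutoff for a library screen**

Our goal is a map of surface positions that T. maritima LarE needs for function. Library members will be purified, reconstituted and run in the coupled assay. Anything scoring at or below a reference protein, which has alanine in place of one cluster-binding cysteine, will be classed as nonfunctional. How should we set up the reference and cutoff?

**Review**

Assay the reconstituted reference anoxically against wild-type dilutions and a no-enzyme blank before fixing any cutoff. LarE lacking one ligand still delivers roughly two-thirds of the signal, so working library members would be called nonfunctional. Compare its spectrum with wild type before and after reconstitution, expecting about half the A410/A280 initially but a nearly normal band afterwards. If it stays active, make the doubles and triple across the three ligands and look for progressive loss. Check the triple's folding and its absorbance and activity after reconstitution, then set your cutoff from that protein.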